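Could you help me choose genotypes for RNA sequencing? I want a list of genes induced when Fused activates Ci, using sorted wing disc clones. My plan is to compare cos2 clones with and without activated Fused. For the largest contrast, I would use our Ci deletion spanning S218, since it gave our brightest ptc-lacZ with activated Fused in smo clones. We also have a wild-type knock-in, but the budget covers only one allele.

A quick analysis of that design could label Ci targets as unaffected or repressed by Fused. Your bright clones contained Cos2. Once it is gone, Fused still strongly stimulates Ci with intact sites, but generally leaves variants missing a site cluster unchanged or lowers their activity. Your deletion removes S218, so neither its hyperactivity nor its remaining sites justify expecting induction.

Spend the budget on the wild-type knock-in, after a small imaging pilot. Make each allele the only Ci source at matched dose. Generate smo and smo cos2 clones, each with and without activated Fused. Express ptc-lacZ as a fraction of the wild-type border signal from that experiment, then calculate activity with Fused minus activity without it, using a two-sided test. Stain full-length Ci and anterior Engrailed to catch reduced abundance or a saturated reporter.

Sequence once wild type clearly rises without Cos2. If you need the deletion, keep Cos2 present. The inhibition is unexplained and has been examined only with membrane-tethered Fused, so let the pilot confirm the direction for your constructs.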